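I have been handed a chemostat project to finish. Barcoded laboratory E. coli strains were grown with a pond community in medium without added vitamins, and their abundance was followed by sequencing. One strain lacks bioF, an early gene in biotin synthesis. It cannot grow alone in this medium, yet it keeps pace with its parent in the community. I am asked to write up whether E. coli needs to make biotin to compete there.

What can this mutant still do? It retains BioB, so dethiobiotin leaking from neighbors could become biotin inside it. Barcode counts would look the same whether it imported the vitamin or finished it, however many chemostats I ran. Turning down a regulator would be no safer, since some downstream activity might survive.

I need an in-frame bioB deletion in the same parent, competed in the community alongside the other two strains. I will also grow all three alone with and without a noninhibitory dose of dethiobiotin, including solvent and cell-free controls, and measure growth and biotin itself by LC-MS.

If only the bioB mutant falls behind, and feeding rescues bioF but not bioB, the cells probably finish borrowed precursor. If both fall behind this time, internal synthesis probably matters. If neither does, making biotin is probably dispensable there, perhaps because neighbors supply it.

I should then complement bioB, check that the strains establish equally, and assay the effluent for both compounds, since bypass is only my hypothesis. Today I can write that bioF is dispensable and the role of biotin production is unresolved.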